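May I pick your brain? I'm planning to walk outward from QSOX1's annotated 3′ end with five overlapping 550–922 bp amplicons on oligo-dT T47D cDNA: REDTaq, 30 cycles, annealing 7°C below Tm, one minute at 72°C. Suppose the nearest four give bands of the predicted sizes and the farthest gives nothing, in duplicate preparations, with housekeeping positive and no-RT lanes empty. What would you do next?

Annealing 7°C below Tm leaves some room for mispriming, but unrelated cDNAs would have to give the predicted size with four separate primer pairs to create this pattern. That is very unlikely unless the primers sit in repeats, and sequencing the bands will settle it. Your empty no-RT lanes also make genomic DNA an unlikely source.

The blank fifth reaction carries less weight, because the housekeeping control doesn't show that this particular pair works. A minute should be enough for Taq to copy 922 bp, and incomplete reverse transcription is a poor explanation, since oligo-dT favours sequence nearest the tail. Primer failure remains plausible, though, and is easily checked on genomic DNA. If the pair works, remember that the transcript only has to stop short of its reverse primer, so the end could lie inside the fifth amplicon.

Overlapping products also don't strictly establish a single molecule or its strand. A separate transcript would have to cover the whole stretch right up to QSOX1, which is less likely than a longer 3′ UTR, particularly if your first amplicon overlaps the annotated exon.

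I'd read this as a probable QSOX1 3′ extension ending near or beyond the far end of amplicon four, most likely before the fifth reverse primer. Sequence the four products and test pair five on T47D genomic DNA, then do nested 3′ RACE with an anchored oligo-dT adaptor and forward primers in amplicon four. Look for a non-templated poly(A) junction roughly 10–30 bases after AAUAAA or a close variant, with no genomic A-rich run that could have primed internally. Finally, tie the extension to QSOX1 by long RT-PCR from an upstream coding exon across a splice junction, or by a northern blot in which coding and extension probes detect the same long band.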